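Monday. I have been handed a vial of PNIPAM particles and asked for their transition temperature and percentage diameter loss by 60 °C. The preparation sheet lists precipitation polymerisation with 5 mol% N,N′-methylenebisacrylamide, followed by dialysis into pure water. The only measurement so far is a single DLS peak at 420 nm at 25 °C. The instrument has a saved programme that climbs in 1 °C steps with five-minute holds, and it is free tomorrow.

Will the answer depend on how I get to 60 °C? It would if these particles contained uncrosslinked PNIPAM. Loose chains can regroup as they pass through the transition, and the resulting size depends on heating rate and persists in water. Slow steps can then hide most of the reduction, so I would need a direct jump to measure it.

But the sheet lists bisacrylamide, which is a crosslinker. These are microgels. Each is a covalent network that expels water and generally settles to an equilibrium size at each temperature. The saved programme is appropriate, and one stepped run can answer both questions.

Here is what I will do.

1. I will dilute with filtered water until further dilution no longer changes the apparent size, then cap the cuvette against evaporation.
2. I will check that the software uses the viscosity of water at each temperature, since it needs that to convert diffusion into diameter.
3. I will equilibrate at 25 °C and take five readings as my baseline.
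4. I will run the saved steps to 60 °C, taking five readings after each hold. If they are still drifting, I will lengthen the hold.
5. I will plot diameter against temperature and take the steepest part as the transition, which I expect in the low thirties.
6. I will calculate 100 × (1 − diameter at 60 °C/diameter at 25 °C), using the same distribution weighting at both ends.
7. I will cool to 25 °C and confirm that the original peak returns, as a routine check for lasting aggregation.

My report will contain the curve, the transition temperature and the reduction with its repeatability, together with the medium, concentration, weighting and programme. I am booking tomorrow's slot with the saved settings.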